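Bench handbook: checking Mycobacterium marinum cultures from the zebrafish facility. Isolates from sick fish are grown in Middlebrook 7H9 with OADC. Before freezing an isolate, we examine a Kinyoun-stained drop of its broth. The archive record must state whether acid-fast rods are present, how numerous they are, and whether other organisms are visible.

1. Sample the broth directly, because its roughly 0.5% albumin will become the adhesive. For washed cells, try restoring that concentration.
2. Spread 30–50 µL across a 1 cm circle to make a thin layer, and let it dry fully.
3. Heat at 65°C for 2 hours. Do not stain yet, since heated albumin grips poorly and many rods would rinse away.
4. Irradiate the bare smear, face up, with UV-C. This is the decisive step, which makes the albumin hold cells on the glass. Allow 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under the germicidal lamp of a closed cabinet.
5. Stain with normal precautions, because cells may survive fixation.
6. Stain sterile medium alongside, since retained protein and debris give a redder background.
7. Check each new lamp or species, because output varies and UV can weaken staining. Prepare triplicates at several exposures, each with a partner shielded by dark paper. Count 100 fields at 1,000× on coded slides, and keep the shortest time giving abundant, well-stained rods.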